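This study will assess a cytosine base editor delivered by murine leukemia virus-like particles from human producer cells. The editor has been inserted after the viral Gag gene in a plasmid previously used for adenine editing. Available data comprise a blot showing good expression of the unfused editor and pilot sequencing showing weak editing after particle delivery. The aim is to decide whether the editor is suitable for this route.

We will compare the current fusion with one whose Gag is codon-optimized for human cells before judging the editor. Because the fusion is a single translation product, native Gag can limit its supply despite good unfused expression and success with another cargo. Testing only the existing construct could understate performance severalfold.

The amino acid sequence, editor coding region and Gag-Pol helper will stay constant. Both versions will be produced in parallel, using 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask. Loading will be expressed as the ratio of Cas9 to p30, each measured by ELISA. Dose curves will precede a matched-dose comparison across several sites, paired by site.

A joint rise in cargo and editing will indicate limited supply. Unchanged cargo will prompt expression checks and titration of fusion against helper. More cargo without more editing will direct attention to guide loading, release, uracil repair and the deaminase. Roughly doubled cargo is plausible, but support is confined to AncBE4max, so conclusions will apply to the formulation tested.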